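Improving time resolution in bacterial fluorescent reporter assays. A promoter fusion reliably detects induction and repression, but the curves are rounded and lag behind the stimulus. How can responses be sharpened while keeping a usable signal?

Usually the best gain comes from pairing a fast-maturing fluorescent protein with analysis of its production rate. Fluorescence accumulates, so maturation delays the rise, and a stable protein fades only as cells divide. Even a sharp transcriptional switch therefore looks rounded.

Start with your existing data. Subtract medium and nonfluorescent strain backgrounds, smooth lightly, and divide the time derivative of total fluorescence by OD. This estimates promoter activity at no cost in brightness. Sample every 2 to 5 minutes with at least three replicates, since differentiation amplifies noise and heavy smoothing restores the blur.

If the onset still lags, switch to mGFPmut3 or a fast yellow protein such as mVenus NB, which mature with half-times of roughly five minutes at 37 degrees in E. coli. Avoid slow red proteins and keep cultures well aerated, because maturation needs oxygen. You can measure the delay by blocking translation with chloramphenicol and following the remaining rise, then correct for it.

If the slow decline is the main problem, add an ssrA degradation tag. On a plasmid, try ASV or AAV before LVA. For a single-copy reporter in E. coli or Salmonella, start with the slow ASV tag, since even AAV can erase the signal from a strong promoter, probably by clearing the smaller protein supply before it matures. mNeonGreen is especially sensitive to tagging, so ASV alone can bring its half-life to about an hour, while other proteins tend to fade more slowly. These patterns do not hold in every setup, so compare your construct with the untagged version and nonfluorescent cells. Signal falls roughly in proportion to effective lifetime, so a fivefold faster decay costs about fivefold in brightness or more. Recover signal with a weaker tag, a stronger ribosome binding site or a low-copy plasmid. Measure the decay under your conditions after blocking translation and include it in the rate calculation, because it varies with strain, stress and expression level.

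To find out how much improvement is possible, run one RT-qPCR time course after the stimulus. If the transcript also lags, the delay lies in inducer uptake, washout or the regulation itself, and a new fluorophore will not help. For repression, rapid filtration into prewarmed medium gives a cleaner step. Bacterial luciferase is a good alternative for weak promoters, though it is sensitive to metabolic state, while events lasting only a minute or two are best measured directly as RNA.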